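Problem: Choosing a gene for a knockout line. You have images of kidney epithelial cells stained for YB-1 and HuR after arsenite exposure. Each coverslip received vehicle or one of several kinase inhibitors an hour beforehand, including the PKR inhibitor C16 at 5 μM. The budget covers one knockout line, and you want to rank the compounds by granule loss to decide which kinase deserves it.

Before ranking, divide mean nuclear by mean cytoplasmic HuR intensity in each cell, adding drug-only coverslips. Flag compounds that lower this ratio relative to vehicle, because their granule loss could nominate the wrong gene. Your C16 pretreatment can nearly eliminate granules without reducing eIF2α phosphorylation, although arsenite signals mainly through HRI. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm. That link is correlative and comes from one cell line, so measure phospho-eIF2α and confirm flagged candidates by transient knockdown before paying for a knockout.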